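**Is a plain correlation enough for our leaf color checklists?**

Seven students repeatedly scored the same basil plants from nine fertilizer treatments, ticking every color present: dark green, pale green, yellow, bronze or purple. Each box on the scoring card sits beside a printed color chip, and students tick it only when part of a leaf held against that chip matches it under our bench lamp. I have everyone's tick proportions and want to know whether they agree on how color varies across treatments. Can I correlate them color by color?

**Accepted answer**

First check whether a given box means the same thing to everyone. Yours does, because each tick records a match to a common chip. When observers choose words by personal habit, they can register the same change in different columns, and you would need to correlate their distances between treatments instead. The chips remove that freedom.

So yes, go ahead. Center each student's color columns on their own means to isolate treatment differences, calculate Pearson's r across corresponding entries for each pair of students, and average the results.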